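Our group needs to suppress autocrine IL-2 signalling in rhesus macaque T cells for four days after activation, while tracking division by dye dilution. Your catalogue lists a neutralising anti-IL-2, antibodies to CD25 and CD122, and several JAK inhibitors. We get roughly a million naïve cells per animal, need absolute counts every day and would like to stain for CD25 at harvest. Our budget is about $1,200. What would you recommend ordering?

I'd order the neutralising anti-IL-2 and a blocking anti-CD25, both azide-free and low-endotoxin, plus a small vial of recombinant IL-7, because activated cells deprived of IL-2 often die within four days. Confirm rhesus blocking activity for both clones before buying, as staining cross-reactivity doesn't establish it. Skip the JAK inhibitors, which would also block IL-7, and add anti-CD122 only if suppression proves incomplete.

Start with each antibody at 10 µg/ml and titrate IL-7 from 1 to 10 ng/ml, choosing the lowest dose that maintains viability with little extra division. At 200 µl per well, 500 µg of antibody covers 250 wells. Triplicates of 10,000 cells over five time points use 450,000 cells for three conditions: blockade, blockade plus IL-7, and isotype plus IL-7.

Your CD25 stain must recognise a different epitope from the blocker. M-A251 stains rhesus cells and is generally compatible with basiliximab-like blockers, but check on activated cells with and without preblocking. If they compete, use anti-IL-2 with anti-CD122 instead. Expect lower CD25 regardless, since IL-2 sustains its expression.

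As rough allowances, set aside $650 for blockers and isotypes, $150 for IL-7, $200 for counting beads and $200 for the stain. Pilot one animal first, checking that blockade suppresses phospho-STAT5 in wells without IL-7, which also activates STAT5.

If IL-7 rescues poorly and some IL-2 signalling is acceptable, try about 30 U/ml IL-2 alongside anti-IL-2 and anti-CD25. This can keep briefly activated human naïve cells alive without extending division, but may not carry over to rhesus cells or your antibodies, so titrate it and compare survival and division with blockade alone.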